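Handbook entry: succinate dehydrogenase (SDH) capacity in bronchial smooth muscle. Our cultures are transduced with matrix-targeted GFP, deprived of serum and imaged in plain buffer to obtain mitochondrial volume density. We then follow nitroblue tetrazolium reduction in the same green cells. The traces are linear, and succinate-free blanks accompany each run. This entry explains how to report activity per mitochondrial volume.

These traces arise as SDH drives formazan deposition. Prior MitoTracker Green staining can slow that reaction despite washing, but our green signal comes from GFP, which has no detectable effect. Proceed normally.

1. Subtract the blank's optical density slope, because some colour develops without succinate.
2. Divide the net change per minute by (26,478 M⁻¹ cm⁻¹ × path length in cm) to obtain a molar rate.
3. Divide by that cell's volume density to account for mitochondrial content. Compare only with other GFP measurements, because MitoTracker gives smaller volumes.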